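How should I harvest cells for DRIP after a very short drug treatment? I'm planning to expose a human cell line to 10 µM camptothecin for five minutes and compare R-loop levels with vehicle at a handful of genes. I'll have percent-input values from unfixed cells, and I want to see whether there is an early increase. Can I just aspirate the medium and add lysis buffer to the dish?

Give the cells 15 minutes without drug first. Speed seems the natural way to catch an early response, but at selected responsive loci it makes transient gains undetectable. Gains that would persist through an hour of treatment still show up, only weaker.

At five minutes, take off the medium and wash with PBS. Add drug-free medium and leave the dishes for 15 minutes (37°C is sensible). Then add lysis buffer containing 0.5% SDS and 62.5 µg/ml proteinase K and carry on with DRIP. Your vehicle dishes need exactly the same schedule.

The pause lets trapped topoisomerase I reseal its nicks, which SDS would otherwise make permanent. The likeliest account of the missing signal is that open nicks let nearby hybrids fall apart during extraction, though this hasn't been demonstrated. Hybrids could also form or lengthen after the wash, so don't present your fold change as the exact value at the end of treatment. Build in the pause, and state both the five-minute pulse and the 15-minute recovery in your methods.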